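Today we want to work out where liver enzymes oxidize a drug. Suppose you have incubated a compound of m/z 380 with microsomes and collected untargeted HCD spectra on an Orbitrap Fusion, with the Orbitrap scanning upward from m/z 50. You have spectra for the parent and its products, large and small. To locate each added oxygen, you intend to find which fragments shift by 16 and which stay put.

Reacquire with a first mass near 85, and gather lighter fragments separately. Why? Multiply the first mass by five, and you have roughly where Fusion HCD detection becomes poor. Fifty, perfectly serviceable on a Q Exactive, gets you only to 250, so the large fragments that locate your oxygen may fade away. Eighty-five gets you to about 425, covering your product at 396. Other laboratories have had mixed results, so test your own instrument. Run the parent drug both ways, at identical energy and filling, and look for stronger heavy ions.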